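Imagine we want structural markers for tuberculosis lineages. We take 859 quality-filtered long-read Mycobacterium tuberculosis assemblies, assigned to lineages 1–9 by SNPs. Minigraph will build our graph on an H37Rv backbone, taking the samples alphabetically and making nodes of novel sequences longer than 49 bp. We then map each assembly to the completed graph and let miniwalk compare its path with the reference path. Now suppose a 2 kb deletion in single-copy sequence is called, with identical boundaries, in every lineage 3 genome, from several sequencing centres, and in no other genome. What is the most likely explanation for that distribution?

Minigraph builds incrementally, so we might wonder whether alphabetical input order shaped this call. Order can affect how repetitive, nested or nearly identical alleles are represented. Here, however, the 2 kb segment is single-copy, already in the H37Rv backbone and far above the size threshold. Whichever carrier enters first adds an edge bypassing it, and we then map every assembly to the same finished graph. Order might shift the recorded boundary by a few bases, but it cannot plausibly make genomes that contain the segment skip it, still less sort them by lineages assigned independently from SNPs. Agreement across sequencing centres also argues against a batch artefact.

We therefore most likely have a single deletion that occurred on the branch leading to lineage 3, before the common ancestor of our sampled members. Because M. tuberculosis is clonal, with essentially no horizontal transfer to restore lost DNA, all descendants inherit the same junction. We can treat the deletion as a structural marker for lineage 3.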